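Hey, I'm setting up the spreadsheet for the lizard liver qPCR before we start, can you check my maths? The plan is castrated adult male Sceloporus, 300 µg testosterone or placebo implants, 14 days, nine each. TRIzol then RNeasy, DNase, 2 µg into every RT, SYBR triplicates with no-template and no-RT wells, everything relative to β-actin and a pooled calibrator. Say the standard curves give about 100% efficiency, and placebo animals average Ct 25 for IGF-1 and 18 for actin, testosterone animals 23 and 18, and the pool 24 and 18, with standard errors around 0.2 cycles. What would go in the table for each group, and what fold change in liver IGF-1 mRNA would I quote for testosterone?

Let's start with IGF-1 minus actin, which gives us a ΔCt of 7 for placebo, 5 for testosterone and 6 for the pool. Subtracting the pool gives ΔΔCt values of +1 and −1, and at 100% efficiency each cycle is a doubling.

Could testosterone be moving actin itself? To create this whole difference, actin would have to fall fourfold, coming up two cycles later. But we put 2 µg into every RT and get Ct 18 in both groups, with a standard error on that difference of roughly 0.3 cycles. Actin is therefore steady per unit of RNA, and any small undetected shift wouldn't overturn the result.

For the spreadsheet, we calculate each animal separately, do the statistics on ΔCt, and convert with 2^(−ΔΔCt) afterwards. If 0.2 is the standard error of each group's mean ΔCt, our two-cycle difference has a 95% interval of about 1.4 to 2.6 cycles.

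So we enter 0.5 for placebo and 2.0 for testosterone, as geometric means relative to the pool at 1.0. The pool cancels when we divide, and we quote a fourfold increase in liver IGF-1 mRNA over placebo-treated castrates, with a 95% interval of roughly 2.6-fold to 6-fold.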